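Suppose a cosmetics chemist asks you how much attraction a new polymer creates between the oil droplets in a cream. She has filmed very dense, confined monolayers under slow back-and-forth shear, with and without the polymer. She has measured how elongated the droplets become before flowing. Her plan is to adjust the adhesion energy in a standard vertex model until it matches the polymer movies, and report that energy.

Before she fits anything, ask when her model lets droplets exchange neighbors. Classically, that happens when two water junctions touch, at center spacing ℓ = α√((1−φ)/ρ). Here φ is packing fraction, ρ is droplets per area, and α is about two.

Real contacts can let go earlier, collapsing while a junction's width of flat surface remains. And they can do it with no adhesion at all. Her model would then yield too late, and her fitted energy would absorb the error.

So she starts with the polymer-free sample. She tracks many contacts and marks the junction spacing where collapse takes off. She runs quasistatic simulations with her size distribution and strain amplitude, tunes α to match the yield elongation, and compares the two thresholds. Roughly double the classical value is plausible, although only one emulsion system backs that up, so she varies camera speed and shear rate too.

She also measures equatorial φ in every movie, because packing can outweigh adhesion. Only then can she attribute a difference to the polymer. And if ℓ√ρ exceeds about 0.3? She sets the model aside and compares images.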